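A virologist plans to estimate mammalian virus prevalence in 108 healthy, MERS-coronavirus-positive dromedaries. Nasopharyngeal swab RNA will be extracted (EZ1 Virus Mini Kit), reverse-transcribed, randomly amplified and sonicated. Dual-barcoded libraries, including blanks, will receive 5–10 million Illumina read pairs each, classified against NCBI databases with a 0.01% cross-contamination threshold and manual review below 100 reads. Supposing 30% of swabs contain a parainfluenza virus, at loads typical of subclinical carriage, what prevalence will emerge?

About 32 of your 108 swabs would contain the virus, and how many you find depends on its share of each library. You describe no particle enrichment or ribosomal RNA depletion, so it competes with all the camel and bacterial RNA, and random amplification will not systematically improve its share.

As a rough estimate, an extract might hold 10–100 ng of background RNA, while a 15 kb parainfluenza genome weighs about 10⁻⁸ ng. With 50 ng of background and 5–10 million read pairs, a million genomes would give 1,000–2,000 pairs, ten thousand would give 10–20, and a thousand would give only one or two. Viral transcripts add some signal, while duplicates and amplification bias reduce the useful yield. The kit's poly(A) carrier RNA, if used, could consume further library capacity.

Subclinical loads plausibly span a hundred to a million copies per extract, with many animals near the low end as shedding wanes. The detection limit, roughly a few thousand to ten thousand copies, therefore falls inside the expected range. Manual review can authenticate a handful of reads, but cannot recover molecules that were never sequenced.

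The contamination threshold could remove more positives. If it means 0.01% of the strongest sample's count for that virus, a million-read sample sets a cutoff of 100 reads, which would discard weak true infections. If it means 0.01% of each library, it demands 500–1,000 pairs and would discard most carriers. Dual barcodes and blanks should keep false positives too rare to offset these losses.

I would expect an apparent prevalence clearly below 30%, roughly 10–20%, and lower with the stricter threshold, although the exact figure depends on the loads. Report it as a minimum detection frequency. To estimate prevalence, run targeted RT-qPCR on all 108 extracts, including sequencing negatives, and use a diluted RNA spike-in to measure the sequencing detection limit.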